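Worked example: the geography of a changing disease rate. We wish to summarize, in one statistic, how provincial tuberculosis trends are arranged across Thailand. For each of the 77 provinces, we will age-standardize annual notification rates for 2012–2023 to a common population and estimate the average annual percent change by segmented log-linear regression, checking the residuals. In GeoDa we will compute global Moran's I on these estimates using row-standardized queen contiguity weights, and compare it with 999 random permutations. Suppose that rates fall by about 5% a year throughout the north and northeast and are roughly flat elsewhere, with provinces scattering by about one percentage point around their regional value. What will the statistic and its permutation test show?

I'll start with what Moran's I measures here: with row-standardized weights, it is the slope of the neighbours' average trend against each province's own trend. The north and northeast form one connected block containing roughly half the provinces, so the two groups sit about 2.5 percentage points either side of the national mean. That gives a between-group variance of about 6.25, against a local variance of about 1. If every province bordered only its own group, I would expect a value near 6.25/7.25, or 0.86. Some links cross the divide and count negatively, and if these make up roughly a tenth of the total, the value falls to about 0.7.

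I wonder whether queen contiguity could be creating or hiding the pattern. To erase it, a neighbour rule would need to send nearly half its links across the divide. With blocks this large, rook contiguity or a few nearest neighbours would still pair most provinces with their own group, so the choice would shift the value only modestly. Phuket, being an island, may have no queen neighbours, and I would either link it to Phang Nga or report its exclusion. One province in 77 will barely affect the result.

Next I picture the permutations. Shuffling the trends across the map destroys the blocks, giving values centred on −1/76, or about −0.013. With four or five neighbours per province, their standard deviation should be roughly 0.08. The observed value would lie around nine standard deviations above that centre, far beyond what any of 999 shuffles is likely to reach.

I therefore expect a strongly positive Moran's I, roughly 0.7 to 0.8, with a pseudo p-value of 0.001, the smallest that 999 permutations can give. It will show that neighbouring provinces have similar notification trends, although locating the declines in the north and northeast requires the map or a local statistic.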